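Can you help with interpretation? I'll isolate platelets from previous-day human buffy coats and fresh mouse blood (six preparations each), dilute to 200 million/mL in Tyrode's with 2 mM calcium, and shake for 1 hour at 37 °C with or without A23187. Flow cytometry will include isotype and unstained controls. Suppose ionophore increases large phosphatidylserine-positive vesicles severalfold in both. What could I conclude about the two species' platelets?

Your two sets of platelets reach the tube with different histories. The human platelet has spent the night in citrated plasma among leukocytes, presumably at room temperature, consuming glucose, releasing some granule contents and perhaps shedding some receptors. The mouse platelet was circulating shortly before isolation. Both are then spun, resuspended, given calcium, warmed and shaken, which will activate a few even without a stimulus.

The first concern is whether the human platelet is still fit to respond. A day is well within its useful life, and overnight-held buffy coats are routinely used to make transfusion platelets. When A23187 arrives, it carries calcium inward without needing receptors. Within minutes, the scramblase exposes phosphatidylserine, calpain cuts cytoskeletal attachments and the membrane buds. By an hour the platelet is spent, but the accumulated vesicles are what you want to measure. Vesicles caused by storage or shaking also appear in the matched untreated aliquot, so they can't explain a severalfold increase.

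The histories matter more if you compare the size of the responses. If storage merely doubled the human baseline, it would halve the fold increase with no change in stimulated output, and a shift of that size is plausible. Human platelets are also larger, so equal counts don't supply equal membrane. Neither effect would create the response within a species.

You could conclude that platelets from both species respond to ionophore-driven calcium entry by releasing more large phosphatidylserine-positive vesicles, and that human platelets retain this ability after overnight holding. Report each increase against its own control. Similar fold changes wouldn't establish equal vesicle-producing capacity or equal responses to physiological agonists, but the shared qualitative response stands.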